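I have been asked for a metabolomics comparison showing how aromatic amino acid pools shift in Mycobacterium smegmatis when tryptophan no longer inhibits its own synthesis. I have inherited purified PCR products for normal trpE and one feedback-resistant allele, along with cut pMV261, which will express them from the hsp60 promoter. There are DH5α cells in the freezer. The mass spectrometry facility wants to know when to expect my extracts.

My date depends on getting the mutant strain, and DH5α may yield only the wild-type plasmid. The hsp60 promoter works in E. coli, where unregulated TrpE is probably toxic. I cannot rely on LB or the missing partner subunit for protection. I will therefore make electrocompetent M. smegmatis first, electroporate the desalted mutant ligation straight into it, and plate everything on kanamycin. After three to five days, I will screen by junction PCR, then sequence the promoter and whole insert from amplicons. I will book the instrument once those reads are correct.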